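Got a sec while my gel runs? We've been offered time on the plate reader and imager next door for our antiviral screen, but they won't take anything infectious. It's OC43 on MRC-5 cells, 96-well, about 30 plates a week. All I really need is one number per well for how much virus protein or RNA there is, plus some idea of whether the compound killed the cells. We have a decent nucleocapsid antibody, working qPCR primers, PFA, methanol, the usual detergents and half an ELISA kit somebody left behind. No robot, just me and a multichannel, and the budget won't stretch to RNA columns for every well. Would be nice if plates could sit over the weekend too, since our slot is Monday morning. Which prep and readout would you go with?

I'd fix with PFA and image nucleocapsid immunofluorescence plus DAPI. Percent positive cells is your virus number, and the nuclear count flags toxicity.

Use black, clear-bottom plates and stop before much cell loss, probably around 48 hours. Fix in 4% PFA final for 30 minutes, then store sealed in PBS at 4 °C over the weekend. Adding concentrated fixative straight to the medium helps keep MRC-5s attached. Get the fixation and plate decontamination validated and signed off by biosafety and next door first.

Permeabilise in 0.1% Triton for ten minutes, block in 3% BSA for 30, then give an hour each of primary (try 1:1,000) and fluorescent secondary with DAPI, at 40 to 50 µL per well with three washes after each. Stain on Friday and keep the plates dark, ready for Monday.

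Put uninfected, vehicle and remdesivir controls on every plate, and pilot one for timing and a Z′ around 0.5 or better. Retest hits on uninfected cells for toxicity.

If imaging 30 plates overruns your slot, switch to an HRP secondary and TMB on the reader (check that leftover kit), followed by crystal violet for cell mass. Save qPCR for confirming hits.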